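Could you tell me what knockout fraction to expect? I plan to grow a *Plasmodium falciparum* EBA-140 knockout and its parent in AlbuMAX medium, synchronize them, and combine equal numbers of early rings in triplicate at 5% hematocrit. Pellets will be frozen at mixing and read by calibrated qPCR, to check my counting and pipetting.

Two genotypes in a single medium can give a misleading comparison, because relative growth may change with the environment. This ligand's loss, for instance, seems to cost little in AlbuMAX and a great deal in human serum, for unknown reasons. That is why a fitness competition needs both media, with the lines adapted to each.

For a growth difference to shift a ratio, though, the parasites must multiply after the ratio is set. Yours go straight into the freezer, and counting out equal numbers cancels any earlier difference in multiplication.

Expect about 50% knockout, within counting and assay error. Use AlbuMAX alone as planned, and if the triplicates sit consistently away from half, recheck your counts and volumes.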